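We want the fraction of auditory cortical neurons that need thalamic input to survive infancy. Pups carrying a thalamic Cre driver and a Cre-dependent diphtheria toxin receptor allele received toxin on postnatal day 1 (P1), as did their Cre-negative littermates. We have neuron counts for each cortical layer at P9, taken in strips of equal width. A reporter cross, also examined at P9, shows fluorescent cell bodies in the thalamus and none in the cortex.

Start with how a neuron goes missing. Of N neurons, a fraction d carries enough receptor at P1 to be killed directly. A fraction f of the remainder dies from lost input. The surviving proportion is therefore

S = N(1 − d)(1 − f) / N, so f = 1 − S / (1 − d).

The obvious estimate, 1 − S, requires d = 0. The P9 reporter cannot establish that. Recombination is permanent, but fluorescence can fade, and killing takes little receptor. If direct killing halved a layer, 1 − S would give one half even with f = 0.

Evidence about d must come from the dosing age. Map the reporter at P1 and treat even faintly labeled layers as having unknown d. Stain for dying cells and microglia daily through P9, since a wave can peak five or six days after dosing and then disappear.

Calculate S as ablated count / control count, and use 1 − S only for layers unlabeled at P1. For labeled layers, obtain f by electroporating the receptor into the thalamus alone, which makes cortical d zero.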